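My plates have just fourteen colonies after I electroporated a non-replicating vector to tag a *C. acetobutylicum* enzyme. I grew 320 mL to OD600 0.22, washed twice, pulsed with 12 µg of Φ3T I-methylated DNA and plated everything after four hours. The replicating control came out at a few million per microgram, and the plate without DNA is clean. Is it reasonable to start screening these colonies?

Integrants arise only when a cell both receives the vector and recombines it into the chromosome, so they are far rarer than ordinary transformants. Sparse plates can reflect poor competence when cultures are collected near OD600 1, and the replicating control then tends to sit around 10³ per microgram. In that case I would suggest a fivefold larger culture, taken at 0.2–0.25 and washed twice. You harvested at 0.22, however, and your control confirms that the cells were good. About 10–20 integrants is what such cells should give. Go ahead with routine screening.

1. Pick all fourteen colonies and streak them on fresh selective medium. Incubate anaerobically at 37°C.
2. Grow a well-separated colony from each streak under selection and extract genomic DNA. Include the parent strain, grown without antibiotic.
3. Amplify across both integration junctions. For each, pair a primer in the chromosome beyond the homology region with one in the introduced DNA. The parent should give neither product.
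4. Test for the unmodified locus to detect mixed cultures, and for the vector backbone to distinguish single from double crossovers.
5. Sequence the junctions and the tag to verify the reading frame.
6. If your design requires loss of the backbone, carry out your normal second-crossover step and repeat the PCR checks.
7. Freeze two or three confirmed isolates, then check that they produce the tagged enzyme.

Some colonies could be siblings formed during recovery, so use separate pulses if you need strictly independent isolates. Keep running the replicating control with future batches, calculating its efficiency as colonies divided by the product of micrograms and fraction plated. Preparations like yours have not worked equally well in every laboratory, and that number tells you whether each batch is sound.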